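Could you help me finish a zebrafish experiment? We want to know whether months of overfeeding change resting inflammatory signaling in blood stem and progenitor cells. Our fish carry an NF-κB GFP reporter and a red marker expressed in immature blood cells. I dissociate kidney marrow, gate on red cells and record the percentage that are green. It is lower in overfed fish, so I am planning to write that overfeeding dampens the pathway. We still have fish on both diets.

Your red gate depends on cells staying immature, and NF-κB activation can push them to differentiate. Responding cells may therefore remove themselves from your count. When positives are rare, a rough model is:

Positive fraction ≈ detectable activation rate / (GFP loss rate + excess exit rate of activated cells).

Faster exit lowers the fraction, and weak chronic activity may never register.

1. Measure signaling independently in freshly sorted red cells, using endogenous targets such as nfkbiaa and, if you have a validated antibody, phospho-p65. Let these decide your conclusion.
2. Score GFP separately in downstream precursors from each fish. A deficit confined to immature cells fits selective exit.
3. Culture paired aliquots with and without a validated stimulus. Poor induction suggests silencing or impaired signaling.
4. Compare self-renewal of green and nongreen immature cells from each diet, for example by transplantation.

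Write that signaling is dampened only if the endogenous readouts fall. If they rise, preserved induction and a larger self-renewal deficit in green cells from overfed fish support exit. This concern comes from one mouse reporter line, and confirming it in fish would take fate tracing.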